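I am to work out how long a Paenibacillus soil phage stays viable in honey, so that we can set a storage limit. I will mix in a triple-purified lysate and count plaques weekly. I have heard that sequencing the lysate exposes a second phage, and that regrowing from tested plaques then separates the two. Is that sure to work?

Yes, assembly exposes two unrelated phages when each has over 100-fold coverage, although rare or closely related ones might slip past. Regrowing is only worth attempting, and I would have to verify the products.

I need this check because three purifications can leave two soil myoviruses together, and my late counts might reflect only the hardier one. I'll assemble all this lysate's reads de novo and inspect the well-covered contigs. The storage limit will carry a phage's name only if the tested stock shows one phage genome without mixed bases.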